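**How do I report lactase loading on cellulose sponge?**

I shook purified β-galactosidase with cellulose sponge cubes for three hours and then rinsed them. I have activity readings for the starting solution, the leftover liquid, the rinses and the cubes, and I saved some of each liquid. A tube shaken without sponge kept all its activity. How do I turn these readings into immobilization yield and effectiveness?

**Best answer**

Measure protein in your saved samples first. Shaking with sponge can inactivate enzyme that stays dissolved, which your sponge-free tube cannot reveal. Counting that loss as binding can roughly double yield and halve effectiveness, though evidence for that size is limited.

Blank the assay with buffer shaken with sponge. Bound protein is starting milligrams minus those in the leftover liquid and rinses, provided nothing precipitated.

- Yield = bound protein/starting protein.
- Effectiveness = units on the cubes/(bound protein × starting U/mg).

Compare the liquid's U/mg before and after loading to see whether your enzyme was affected.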